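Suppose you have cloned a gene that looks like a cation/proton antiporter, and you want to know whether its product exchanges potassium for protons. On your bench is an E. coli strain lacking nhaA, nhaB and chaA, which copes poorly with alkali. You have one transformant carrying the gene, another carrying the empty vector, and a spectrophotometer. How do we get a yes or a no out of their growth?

Your instinct will be to add potassium. Resist it, because potassium helps the host itself withstand alkali. With the customary 87 mM KCl, even the empty vector grows at pH 8.0. Push to pH 8.5 to stop it, and you may stop a true positive too. So leave the KCl out, buffer at pH 8.0 with HEPES–Tris, and read OD600 at 24 hours. Tryptone and yeast extract contain enough potassium for rescue. The evidence covers few transporters, so check that a known positive grows while the vector fails, and retry negatives with KCl.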